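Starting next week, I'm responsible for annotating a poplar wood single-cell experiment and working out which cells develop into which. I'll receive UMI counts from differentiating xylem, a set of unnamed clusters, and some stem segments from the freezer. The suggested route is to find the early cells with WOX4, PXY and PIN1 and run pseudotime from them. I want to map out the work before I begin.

The root is the choice that matters most. Those markers could land me on ray parenchyma, and I'd be reading the end of the ray lineage as its beginning. There's little evidence on this, and it's mixed across labs, so I need to look for myself.

On day one I can score the marker-rich cluster against its neighbors and all the rest for photosynthesis, meristem initiation and ANT. Photosynthesis by itself makes it a putative ray cluster and rules it out as my root. Strong meristem expression with little photosynthesis leaves it a plausible origin, even if ANT is silent. For any other outcome I'll subcluster and hold back arrows until I have references with cambium included.

The frozen stems let me try labels grounded in anatomy. I'll cut cryosections 16 micrometers thick, dehydrate them in 99.5% ethanol, and laser out fibers from transverse cuts, then pitted vessels and central rays from tangential cuts. Each slide gets one cell type and must be finished inside 30 minutes. I need three replicates of each type, at about 1.6 square millimeters per replicate, for mRNA amplification and sequencing. I should book about six times the hours for rays.

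Then I want two measures to agree before I name a cluster. One is the Pearson correlation of each cell's UMIs with each reference's mean TPM. The other is the number of genes up in both the cluster, relative to all other cells, and the reference, relative to the other two. My cutoffs are adjusted P under 0.05, enrichment of twofold or more, and reference mean TPM over 4.

I expect photosynthesis genes to mark rays, the most abundant expansin to mark vessels, and secondary-wall genes, above all monolignol genes, to mark fibers. Some monolignol signal in rays is normal.

Last comes my hypothesis for direction. I'll search for one ray origin and one fusiform origin at the meristem-initiation maxima, see that cellulose and hemicellulose genes build toward vessels and fibers, and set that order beside serial-section expression before adding arrows.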